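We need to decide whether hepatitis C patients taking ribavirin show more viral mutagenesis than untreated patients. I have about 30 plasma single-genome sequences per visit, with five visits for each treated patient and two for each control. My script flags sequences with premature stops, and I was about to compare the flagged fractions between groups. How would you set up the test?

Compare independent stop-creating events, pooling each patient's visits before you count. A defective genome can persist, probably helped by intact genomes in its cell, and be sampled repeatedly. One such lineage could create or hide an apparent drug effect, and treating its copies as independent exaggerates your precision.

Screen both groups for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Context matters because ribavirin can also favour G-to-A changes. Analyse any editing targets separately, retaining their repeats unless common descent is supported.

Elsewhere, count each position and substitution once per patient and founder lineage. For each group, calculate μ = 3N/T, where N counts events and T sums possible stop-creating substitutions across all sequences, identical ones included. Compare the rates with an exact Poisson test using T as exposure, and check that no single patient drives the result.

Because treatment might raise recurrence, confirm that R × n(n−1)/2 × (μ/3)² stays well below one, for n genomes per patient with R possible stop-creating changes each. This assumes equal rates across sites, so also show the uncollapsed comparison.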